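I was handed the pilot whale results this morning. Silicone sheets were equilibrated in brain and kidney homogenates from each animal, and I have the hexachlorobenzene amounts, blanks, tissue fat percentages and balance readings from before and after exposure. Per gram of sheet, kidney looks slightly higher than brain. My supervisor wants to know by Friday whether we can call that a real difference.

A quick answer could mistake absorbed lipid, and the contaminant it carries, for a kidney excess of about 7%. Fat percentages won't help me: kidney is leaner, yet tends to add twice the weight that brain does. That pattern is weakly established, so I'll check it against replicates and blanks.

I'll take each sheet's own fractional gain, f, and compute C = A/[m(1 + Kf)] from its blank-corrected amount A and starting mass m. K is the compound's lipid/silicone partition coefficient, roughly 23 if unavailable. Then I'll see whether the difference survives within each whale.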